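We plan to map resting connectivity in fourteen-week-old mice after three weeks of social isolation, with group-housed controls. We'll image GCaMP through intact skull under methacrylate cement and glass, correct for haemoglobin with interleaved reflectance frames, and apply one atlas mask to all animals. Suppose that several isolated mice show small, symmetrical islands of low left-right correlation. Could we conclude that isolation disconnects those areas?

Most reviewers would first ask about blood absorption contaminating the fluorescence, which your reflectance correction addresses.

I would ask about the layer you are looking through, which hardens whether or not it is ready. Materials like that can imprison bubbles and acquire drying flaws once they are beyond repair. A detector still returns numbers at those places, but they no longer describe what lies beneath.

Your cement could leave such patches, and a common atlas mask would keep them in the analysis. An obscured pixel will tend to correlate poorly with its partner. Because the pair shares one value, a flaw on one side appears on both, looking persuasively biological. So the islands alone would not establish disconnection.

Some labs get durable, clear cement windows and others don't, so check yours. Make speckle flow maps on the day of surgery and weekly, and look for black patches under either member of each pair of islands. Exclude obscured pixels and their mirror partners, and see whether the group difference survives.

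Since you haven't operated yet, I would also switch to NOA61 alone under the coverslip, on untreated bone. It stays fluid while you inspect under magnification and remove every bubble. Only then shield the eyes and cure, starting from two to five minutes at 310–330 nm after trying your lamp on a spare drop.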